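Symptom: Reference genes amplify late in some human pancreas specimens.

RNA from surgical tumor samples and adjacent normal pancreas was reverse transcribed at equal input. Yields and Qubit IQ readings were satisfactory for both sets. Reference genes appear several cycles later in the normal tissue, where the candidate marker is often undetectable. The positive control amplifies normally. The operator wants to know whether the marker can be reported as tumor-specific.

Calling the marker tumor-specific could mistake destroyed template for absent expression. Normal pancreas is packed with RNase-rich acinar cells, and IQ can look satisfactory in RNA too fragmented to amplify. Acinar carryover is also why neonatal pig islet RNA is presumed degraded on culture days 0 and 1, when RNA integrity numbers (RIN) of about 2 to 3 are typical.

1. Obtain an electrophoretic RIN for every specimen, regardless of IQ.
2. Compare only pairs with similar, adequate values. Aim for at least 7, treat 5 to 7 cautiously, and reject anything lower.
3. Graph raw reference Ct against RIN. Later Ct at lower RIN points to degradation, which normalization may not fix because transcripts are lost unevenly.
4. Replace failed specimens, or use short amplicons and call the findings exploratory. Report RIN and exclusions for both tissues.

This failure of IQ is not widely documented. Check it locally by comparing IQ, RIN and Ct across intact and badly damaged specimens before letting IQ clear any on its own.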